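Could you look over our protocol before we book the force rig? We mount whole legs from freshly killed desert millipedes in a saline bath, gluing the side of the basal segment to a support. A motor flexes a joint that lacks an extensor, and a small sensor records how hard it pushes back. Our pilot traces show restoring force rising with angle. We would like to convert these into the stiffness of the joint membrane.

Take your stiffness measurements from isolated joints with both ends open. A millipede's narrow coxa may keep hemolymph inside even an unclamped leg. Your motor would then pressurize it, and the sensor would register that push along with any elasticity, potentially inflating membrane stiffness greatly.

1. Record repeated whole-leg sweeps in order, watching for a decline that could signal leakage.
2. Remove the coxa, remount, and repeat at the same angles and speed. A sharp fall suggests internal pressure was contributing.
3. Section both adjacent segments at half their length and measure again. Keep glue away from the openings, or you could reseal the fluid.
4. If restoring force remains, cut the ventral membrane while protecting the dorsal hinge. A further loss implicates the membrane.

Calculate torque as perpendicular force times distance from the hinge, and stiffness as the slope of torque against angle in radians.

The case for fluid retention is preliminary, and injury could also reduce force. Check by cannulating a leg and repeating the sweeps at several held pressures, including bath pressure.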